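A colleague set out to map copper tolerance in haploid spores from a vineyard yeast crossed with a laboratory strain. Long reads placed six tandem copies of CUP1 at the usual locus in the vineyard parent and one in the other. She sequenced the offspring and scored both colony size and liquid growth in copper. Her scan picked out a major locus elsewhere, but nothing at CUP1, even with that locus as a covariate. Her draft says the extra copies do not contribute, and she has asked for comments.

So far, the draft can say only that no haplotype effect was detected. The scan asks which parent supplied the region. An array can gain or lose units between unchanged markers, so spores labeled "vineyard" need not carry six copies. Losses would make the two classes more alike and could hide a real effect. Confirming the array's position does not rule this out, and neither would adding markers.

I recommend the following work, of which the first and fourth steps matter most.

1. Estimate copies in every phenotyped offspring as mean deduplicated depth across the repeat divided by depth in single-copy flanks. Quantitative PCR also works. Use the assayed cultures where possible.

2. Plot the counts by haplotype. Divide the difference between class means by the parental difference of five to obtain f. Under a linear effect, the scan needs about 1/f² times as many spores as expected. Because depth averages over a culture, also look for varying array lengths among subclones and in parental reads spanning the array.

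3. Tabulate copies against the major-locus allele, phenotype every available combination, and flag sparse ones.

4. Fit tolerance = a + b × copies + c × allele + d × copies × allele. Give the dosage slope and confidence interval for each allele. Keep plate and liquid assays separate, since the responsive background may differ, and refit with copies as categories to check for a plateau.

5. Repeat the fit among vineyard-haplotype carriers to distinguish dosage from linked variants.

6. Compare otherwise identical clones with different counts, including a single-copy clone in the responsive background. Recount during the assay.

The claim of little contribution stands only if these tests exclude a meaningful effect. Evidence on how often arrays change within a cross is thin, so the plot in step 2 is her check. If every spore retains its parental count, her scan was an adequate test of the average effect.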